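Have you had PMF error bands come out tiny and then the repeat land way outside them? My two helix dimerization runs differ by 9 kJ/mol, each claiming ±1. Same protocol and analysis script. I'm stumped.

This is a well-known problem with helix dimerization, and most likely each run sampled a different set of packing arrangements. Error bars from one run only reflect the states it visited, so a trapped run can look very precise.

These are the causes I'd consider, likeliest first:

- The helices are stuck in different rotations, crossing angles or registers. Compare those and the contact maps between runs at short separations. If they differ and rarely interconvert, seed windows from several interfaces and use replica exchange between windows.
- The windows still remember the initial pull, through partial unfolding or, in a membrane, slowly rearranging lipids. Check helicity and recompute the PMF from successive quarters of the data. If it drifts, discard more and extend the runs.
- The script underestimates correlation. Bootstrapping individual frames gives far too narrow a band. Increase the block length until the error plateaus, and if it never does, you need longer windows.
- Poor overlap or inconsistent zeroing is creating an offset. Check the histograms, fill any gaps, and zero both curves over the same separated plateau.

The quickest way to narrow it down is to overlay the mean force per window from both runs, since a local error shifts the whole integrated PMF beyond it. Disagreement concentrated near contact suggests packing, while scatter throughout suggests underestimated errors or slow relaxation. Matching forces point to stitching or zeroing. In the worst window, continue both runs and watch whether they approach each other. If they stay apart, modest extensions won't rescue you.

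For the next attempt, run three to five replicas from different interfaces, include both approach and separation, and take the uncertainty from their spread. If they still disagree, bias crossing angle or an interface coordinate as well as distance. Until then, report both values and call the result unconverged, since pooling runs trapped in different states won't weight those states correctly.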